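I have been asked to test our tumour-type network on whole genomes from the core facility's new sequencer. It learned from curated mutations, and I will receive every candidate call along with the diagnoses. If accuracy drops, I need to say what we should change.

Blaming a generally noisier instrument could hide one fixable fault. With one attention network and whole-genome pipeline, removing a single artefact closes about four-fifths of the unfiltered-to-filtered accuracy gap. This sequencer may differ, so I must check.

Keeping the model and tumours fixed, I will score all calls, passing calls, and all calls minus the failed ones in the substitution and context most inflated over training. If that removal closes most of the gap, I will always exclude those calls. If not, I will try other classes. Our predictions will use full filtering regardless.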